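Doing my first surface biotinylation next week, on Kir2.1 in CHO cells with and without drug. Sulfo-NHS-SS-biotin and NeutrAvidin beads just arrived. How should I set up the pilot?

Keep the pilot to one six-well plate: two vehicle wells, two drug, one without biotin and one untransfected. Aim for 80 to 90% confluence.

- After treatment, wash three times with ice-cold PBS, pH 8, containing 0.1 mM calcium and 1 mM magnesium.
- Label for 30 minutes on ice with 1 mL per well at 0.5 mg/mL. Warm the vial before opening and dissolve immediately before use, because the reagent hydrolyzes.
- Quench twice for five minutes with cold 100 mM glycine in PBS.
- Lyse in 300 µL of 1% Triton buffer with protease inhibitors and no reducing agent. Spin and save 10% as input.
- Rotate equal protein, around 200 µg, with 50 µL of bead slurry for two hours at 4°C, then wash four times.
- Elute in sample buffer with 50 mM DTT for 30 minutes at 37°C, since boiling can aggregate channels.

Blot inputs and eluates for Kir2.1, transferrin receptor and tubulin. You want channel and receptor only in biotinylated eluates, with no tubulin. Then compare surface-to-input ratios across three independent experiments.

Kir2.1 has few exposed lysines, so if it's faint while transferrin receptor is strong, try 1 mg/mL biotin and pool wells. Keep the unbound fraction too, as a second pulldown will show whether you saturated the beads. If it stays faint, the channel may be at the surface with its lysines out of reach. Check by quantifying confocal colocalization with a plasma membrane marker, and confirm by membrane fractionation.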